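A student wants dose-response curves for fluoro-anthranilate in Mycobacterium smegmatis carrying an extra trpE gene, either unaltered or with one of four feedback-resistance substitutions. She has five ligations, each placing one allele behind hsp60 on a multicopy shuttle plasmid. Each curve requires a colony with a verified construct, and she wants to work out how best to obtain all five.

Correct colonies equal correct molecules, times uptake probability, times the probability that the recipient grows. A point mutation barely affects the first two factors. However, E. coli expresses genes from hsp60, so uninhibited TrpE can plausibly push the third to zero, even with rich medium and no partner subunit. Wild-type success in DH5α therefore guarantees nothing, and more screening cannot compensate for zero. Mycobacteria take up ligations inefficiently but can tolerate these alleles. It follows that she should desalt the variant ligations, electroporate M. smegmatis directly, plate everything, and verify colonies by junction PCR and amplicon sequencing.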